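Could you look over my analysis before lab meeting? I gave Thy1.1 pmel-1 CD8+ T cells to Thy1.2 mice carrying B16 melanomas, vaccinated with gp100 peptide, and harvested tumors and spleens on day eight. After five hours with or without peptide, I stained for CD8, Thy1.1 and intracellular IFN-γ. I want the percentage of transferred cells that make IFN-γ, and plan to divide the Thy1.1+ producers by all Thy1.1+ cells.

Your division is appropriate. Such fractions become unreliable when tetramer supplies the total, because recently vaccinated, self-reactive cells in tumors can escape staining while still responding to concentrated peptide. You identify cells by Thy1.1, which does not depend on T cell receptor density or affinity, and every producer you count belongs to your denominator.

Gate live, single Thy1.1+ cells, keeping those with reduced CD8. Calculate the IFN-γ-positive percentage, subtract the no-peptide value, and compare tumor with spleen within each mouse. Present that as the responding fraction of donor cells.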